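Can a routine step make good material look bad? Artificial membranes are formed across an oiled hole. A pure lipid seals with either hexadecane or a mixture containing silicone oil, but a lipid-polymer blend can leak with the mixture, possibly because leftover oil disturbs its packing. The polymer then gets the blame.

Similarly, analysts seek a doughnut-shaped pattern in the activity of the brain's grid cells. Selecting the busiest moments reveals it in recordings but obscures it in simple simulations, probably because those moments are noise there. The mechanisms differ, but in each case a seemingly neutral choice suits only some candidates.

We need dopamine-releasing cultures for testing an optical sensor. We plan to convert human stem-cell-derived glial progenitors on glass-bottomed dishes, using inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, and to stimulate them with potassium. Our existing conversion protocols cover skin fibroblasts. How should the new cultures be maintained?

A new material is entering an established workflow, where old defaults may penalise it. Medium is our equivalent of the oil or the selection rule. The standard NDiff227 with CHIR99021, SMAD inhibitors and valproate leaves few glia positive for the dopamine-pathway enzyme tyrosine hydroxylase (TH), so a weak signal could be blamed on the sensor. Hexadecane serves both membranes, but our two cell types need separate recipes, since fibroblasts benefit from CHIR99021.

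1. Add 2 µg/mL doxycycline in glial medium the day after transduction, and maintain it.
2. On day 3, switch to B27/Neurobasal with the usual growth factors.
3. Omit CHIR99021, SMAD inhibitors and valproate. Expect roughly twelvefold higher TH efficiency than with the standard recipe.
4. Count TH cells on day 14, and confirm potassium-evoked dopamine release independently around day 21 before judging the sensor.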